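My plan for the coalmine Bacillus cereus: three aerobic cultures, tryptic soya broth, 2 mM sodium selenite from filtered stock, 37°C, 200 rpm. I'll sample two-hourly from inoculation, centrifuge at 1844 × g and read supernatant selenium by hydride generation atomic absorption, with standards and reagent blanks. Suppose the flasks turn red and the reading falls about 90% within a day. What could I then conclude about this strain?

Let's start with what we are comparing: each later supernatant against time zero, both read against standards. Besides bacterial growth, the later sample has had a day in warm broth, and reagent blanks won't cancel any reaction there. Could the broth reduce the selenite itself? We need to account for 1.8 mM, which at four thiols per selenite would take about 7 mM thiol, far more than aerated tryptic soya broth plausibly holds. Its glucose can reduce selenite on strong heating, but we are adding filtered stock and incubating at 37°C. An uninoculated selenite flask would document this background, which should be small.

Next, spent broth differs from both fresh broth and our standards, so could it suppress hydride formation? It would have to cut the response tenfold. We start at about 158 mg of selenium per litre and must dilute roughly a thousandfold or more to reach the working range, leaving very little matrix. Suppression also wouldn't turn the flasks red.

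Finally, our gentle spin will leave some fine selenium particles suspended. Hydride generation responds to selenium(IV), so those particles are essentially invisible unless we oxidatively digest the supernatant. If we do digest it, they raise the reading and make us underestimate removal. Neither case creates a false 90% fall.

So we could conclude that this strain tolerates 2 mM selenite well enough to remove about 90% of it within a day in aerobic broth, reducing at least some to red elemental selenium, which is probably the main product. We couldn't yet claim a 90% yield of elemental selenium, since some may be in cell-bound, organic or volatile forms. That would need a selenium balance with the product identified, and these measurements wouldn't establish the mechanism or performance in mine water.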